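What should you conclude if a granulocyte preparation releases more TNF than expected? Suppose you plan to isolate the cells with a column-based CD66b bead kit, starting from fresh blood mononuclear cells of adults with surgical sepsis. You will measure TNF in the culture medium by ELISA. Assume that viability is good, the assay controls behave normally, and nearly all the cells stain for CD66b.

The usual response is to confirm CD66b purity, which can conceal monocytic cells. EasySep CD66b selection captures CD66b-low CD14⁺ monocytic cells from this same patient material. Whether your column does so is an open question, but if it does, they could be supplying the TNF.

Stain several products for both CD14 and CD66b, keeping monocytes in the gate. If enough are present to matter, attribute the TNF to the mixture. For a granulocyte-specific answer, try CD14 depletion before the column, and verify composition, recovery and activation before repeating the ELISA.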